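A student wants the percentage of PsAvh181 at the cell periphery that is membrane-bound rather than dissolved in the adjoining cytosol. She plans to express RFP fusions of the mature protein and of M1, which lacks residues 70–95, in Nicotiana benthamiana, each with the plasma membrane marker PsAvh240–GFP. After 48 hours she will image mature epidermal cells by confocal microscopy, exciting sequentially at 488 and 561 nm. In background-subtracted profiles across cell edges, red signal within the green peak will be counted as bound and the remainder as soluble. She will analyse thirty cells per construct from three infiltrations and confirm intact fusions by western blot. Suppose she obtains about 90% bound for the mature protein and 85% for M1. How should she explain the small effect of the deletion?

Before she interprets the deletion, I'd ask what a completely soluble protein would score. In a mature epidermal cell, the vacuole presses the cytoplasm into a layer against the plasma membrane that is often only about 100–300 nm thick. Confocal lateral resolution is roughly 250 nm at best, and usually worse in leaf tissue. The membrane, itself under 10 nm thick, therefore produces a green peak several hundred nanometres wide that covers most of the adjoining cytosol too.

For her method to work, most soluble signal would have to fall outside that peak. Along ordinary stretches of cell edge, most will fall inside, so even free RFP could score close to her two values. Sequential excitation limits bleed-through, background subtraction removes diffuse signal, and the blot confirms intact fusions, but none of these separates the two compartments. The error won't cancel between constructs either, because it pushes both towards the same high score. Even complete release of M1 from the membrane could give a drop as small as five points, and that much could also come from differences in cytoplasmic thickness.

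She therefore shouldn't explain it as a small biological effect, or invoke a second membrane anchor. The 90% and 85% measure overlap with a blurred peripheral marker, and they leave open whether residues 70–95 are essential or dispensable for binding. She can run free RFP through the same analysis to show the baseline, and look for M1 in transvacuolar strands and around or within the nucleus. Plasmolysis can add qualitative evidence if she looks for labelled Hechtian strands, remembering that cytosol retracts with the membrane. For a percentage, she should separate soluble and microsomal fractions and quantify equivalent proportions by western blot with cytosolic and membrane markers. That gives a whole-cell membrane-associated fraction, with two-phase partitioning needed to assign it specifically to the plasma membrane.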